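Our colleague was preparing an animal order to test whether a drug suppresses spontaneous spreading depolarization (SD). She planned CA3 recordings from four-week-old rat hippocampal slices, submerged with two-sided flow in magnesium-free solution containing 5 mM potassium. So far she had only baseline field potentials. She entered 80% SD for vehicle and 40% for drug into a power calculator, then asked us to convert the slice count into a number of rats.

Order mice for this experiment, and keep the two-sided flow. An SD rate near 80% is reasonable for that preparation, but submerged rat slices give little or none, even at three weeks of age. Her vehicle group would leave the drug almost nothing to suppress.

First, fix the preparation before calculating power. Use 350 μm horizontal slices at 32°C and 5–7 mL/min. Confirm that solution passes beneath them, because flow above only lowers mouse SD incidence to about 20%.

If rats are essential, she can use a true interface chamber or trigger SD with focal potassium, and either will need its own baseline rate. Alternatively, she can power the experiment on seizure-like events (SLEs), expected in about three quarters of submerged rat slices, allowing for a range of 50–90%.

Second, keep the electrode in CA3 and record for a full hour. Only about half of mouse SDs reach CA1, and first events take around 35 minutes.

Third, classify events by DC shift and optical spread, since both kinds begin with similar bursts. Mouse SLEs are burst trains above 1 Hz lasting about 40 seconds, with a shift near −0.7 mV and an almost simultaneous 2–4% rise in light transmission across subfields. SD gives about −3 mV and a 13–18% rise travelling at 3–4 mm/min. She should set cutoffs from her own distributions and score both events in every slice, because slices with SD tend to have fewer SLEs.

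Fourth, pilot the vehicle condition, since these expectations rest mainly on one laboratory. If she tries rats and sees no SD, she should run mouse slices as a positive control. Zero events in n slices gives a 95% upper bound near 3/n, or higher with clustering by animal.

Finally, recalculate the order from the pilot rate, allowing for slices that share an animal.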